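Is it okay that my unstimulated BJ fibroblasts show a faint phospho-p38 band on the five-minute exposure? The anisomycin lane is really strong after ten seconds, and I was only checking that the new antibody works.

Yes, that's normal. Unstimulated fibroblasts have a little basal phospho-p38, and an exposure thirty times longer than your positive control needed will readily show it. A strong anisomycin band at about 38 to 43 kDa, with a faint one at the same position in untreated cells, means your antibody works.

There's no need to repeat the test. For the real experiments, keep this dilution and quantify from an exposure where the strongest band isn't saturated, which may be under ten seconds. Freeze the leftover anisomycin lysate in aliquots as a ready-made positive control.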